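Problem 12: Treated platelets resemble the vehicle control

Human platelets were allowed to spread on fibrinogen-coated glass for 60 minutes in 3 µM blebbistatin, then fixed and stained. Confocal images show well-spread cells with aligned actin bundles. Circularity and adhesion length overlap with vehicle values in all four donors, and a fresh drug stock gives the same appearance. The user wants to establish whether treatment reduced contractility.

Most people first raise the dose or remeasure adhesion length at higher resolution. A high dose does disrupt shape, but answers a different question, and length barely responds to low doses however sharply it is imaged. Platelets can lose about half their force and still look normal. What loosens is the packing within their structures.

Keep the dose and restain each donor's conditions side by side, using identical acquisition settings and blinking correction.

- For vinculin, collect STORM data and run DBSCAN inside adhesions, starting at 17 nm and 15 points. Check the parameters on controls, then fix them. Look for greater cluster area and fewer localisations per unit cluster area.
- For actin, draw perpendicular profiles across bundles in phalloidin STED images. Divide background-subtracted integrated intensity by full width at half maximum, and look for a decrease.
- For myosin IIA, segment STED clusters at a constant threshold and look for lower median intensity.

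Analyse 20 to 50 cells per condition blind, then compare within donors. This indirect signature has had little independent testing, so verify the force loss with micropost arrays.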